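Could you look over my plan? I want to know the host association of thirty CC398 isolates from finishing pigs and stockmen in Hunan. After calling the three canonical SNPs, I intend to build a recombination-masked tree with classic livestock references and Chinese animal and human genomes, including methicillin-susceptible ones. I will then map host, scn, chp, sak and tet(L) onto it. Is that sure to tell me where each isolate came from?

A hasty report would label every "human" call as human-derived, although most Chinese livestock CC398 known by 2019 get that call. It means only "outside the classic livestock clade". Your tree will separate the regional, mostly animal clade from the hospital clade, and an incomplete immune evasion cluster together with tet(L) supports livestock association. It cannot guarantee an individual source, because the regional clade includes isolates from people, and membership proves neither animal exposure nor direction of spread. Go ahead, and report each isolate's clade and that clade's host association.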